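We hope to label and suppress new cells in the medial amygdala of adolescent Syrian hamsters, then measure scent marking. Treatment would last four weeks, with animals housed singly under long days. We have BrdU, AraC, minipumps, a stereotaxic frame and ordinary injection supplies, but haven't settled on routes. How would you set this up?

Start with your target's position, far from the convenient delivery point, the ventricle. A drug that must cross tissue may be cleared before it arrives, leaving only nearby cells treated.

This probably explains why, in rats, ventricular BrdU and AraC affect periventricular progenitors but appear to miss the medial amygdala. I'd suspect the same in hamsters, though it needs testing. You could underestimate cell birth and mistake failed suppression for behavioral irrelevance.

Give BrdU intraperitoneally to both groups, daily throughout treatment. Rat practice suggests 50–200 mg/kg; find the lowest dose that labels hamsters reliably without impairing growth. Then pilot ventricular AraC against vehicle, counting the amygdala and a periventricular region. A fall confined to the periventricular region means the pump works but probably misses your progenitors. In that case, try local infusion and confirm amygdala knockdown before measuring marking.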